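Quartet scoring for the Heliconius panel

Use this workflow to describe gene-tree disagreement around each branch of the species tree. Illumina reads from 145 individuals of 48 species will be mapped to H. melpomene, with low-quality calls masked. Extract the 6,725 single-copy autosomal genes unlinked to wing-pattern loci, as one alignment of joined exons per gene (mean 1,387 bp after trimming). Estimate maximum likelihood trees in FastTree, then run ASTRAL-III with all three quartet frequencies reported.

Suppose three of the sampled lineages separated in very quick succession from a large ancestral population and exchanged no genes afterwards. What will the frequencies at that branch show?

With a short interval between splits and a large population, few gene lineages coalesce along the internal branch. The rest sort at random in the deeper ancestor. For a branch of t coalescent units, each discordant arrangement has an expected frequency of exp(−t)/3, and the species arrangement takes the remainder. At t = 0.05, for example, the frequencies are about 37%, 32% and 32%.

Joined exons may have different histories because of recombination, so a gene's tree can be a compromise among them. To change the expected pattern, however, joining would have to favour one arrangement substantially. Here all three are almost equally common, and without gene flow the two discordant histories are interchangeable, so blending them within genes leaves the pattern essentially intact.

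All three frequencies will therefore lie near one third, with at most a slight excess for the true species arrangement and the two alternatives about equal. This is the signature of extensive incomplete lineage sorting.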